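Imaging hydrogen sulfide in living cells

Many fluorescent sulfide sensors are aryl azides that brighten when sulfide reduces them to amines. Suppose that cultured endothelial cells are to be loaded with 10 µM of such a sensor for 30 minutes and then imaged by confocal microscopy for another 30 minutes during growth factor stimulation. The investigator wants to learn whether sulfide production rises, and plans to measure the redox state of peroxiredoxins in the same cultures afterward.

The plan assumes that the sensor leaves proteins untouched, and that deserves a test. One azidocoumarin, at millimolar concentration, modifies a purified, reduced bacterial peroxiredoxin within an hour without copper or alkyne. Nobody should conclude from this that a different azide does so at micromolar levels in cells, but imaging alone would not rule it out.

Use the sensor's azide-free amine as the dye-only control for retention and distribution. Because sensing requires the azide, also incubate a purified, reduced peroxiredoxin with 10 µM sensor for the entire hour, beside a vehicle sample. Omit copper and alkyne, and reproduce the buffer and illumination as closely as possible. Desalt and record intact masses, including the region below the parent. Search for a gain of the sensor's mass minus 28.01 Da and for a loss of 32.06 Da, which differs from dehydroalanine at −34.08 Da.

A clean spectrum shows negligible reaction with that protein under those conditions, and imaging can go ahead. If new peaks appear, postpone the experiment until altered conditions or another sensor pass the same test.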